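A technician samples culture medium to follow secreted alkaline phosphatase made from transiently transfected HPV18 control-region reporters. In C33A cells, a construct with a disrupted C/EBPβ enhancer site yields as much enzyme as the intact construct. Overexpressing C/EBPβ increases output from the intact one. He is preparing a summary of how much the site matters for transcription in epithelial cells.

Question 1: Can he call the site dispensable?

No. C33A can mask a mutation that lowers activity around fourfold elsewhere, perhaps because it is deficient in the SWI/SNF ATPases BRM and BRG1.

Question 2: Doesn't overexpression validate these cells?

No. Surplus factor may raise output without acting through that site.

Question 3: What should precede any estimate?

He should repeat the comparison in HeLa or primary keratinocytes beside C33A, requiring a known activating-site mutant to reduce secretion before trusting a host. Published findings conflict, so this local check matters.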